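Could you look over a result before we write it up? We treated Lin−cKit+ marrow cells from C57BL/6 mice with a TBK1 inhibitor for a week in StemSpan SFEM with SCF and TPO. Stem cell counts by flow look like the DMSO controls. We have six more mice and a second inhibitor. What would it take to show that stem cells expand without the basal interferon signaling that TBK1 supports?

The usual next step is a higher dose in the same medium, but that can miss a real dependence. In albumin-containing SFEM, cells differentiate quickly and secrete inflammatory cytokines that may replace the blocked signal. Your priority is to repeat the treatment in polyvinyl alcohol (PVA) medium, where those cytokines stay low.

1. Divide each mouse's cells among vehicle and inhibitor in both media. Make PVA medium from F-12, 0.1% PVA, insulin-transferrin-selenium-ethanolamine, 10 ng/ml SCF and 100 ng/ml TPO.
2. Plate 100,000 cells/ml on fibronectin at 5% oxygen. Change two-thirds of the medium every two to three days, replenishing drug.
3. Find the lowest effective dose in PVA and confirm with your second compound. Include an APEX1 nuclease inhibitor, which should impair expansion in both media.
4. Measure lineage-positive cells and secreted CCL5, IL-1β and IFN-β to confirm that the environments differ.
5. On days 3 and 7, count absolute Lin−Sca-1+cKit+CD150+CD48− cells, since percentages can rise as numbers fall.
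6. Calculate R = inhibitor count / vehicle count per mouse and medium. Test log(R in PVA) − log(R in SFEM) against zero. Negative values mean stronger inhibition in PVA.
7. Add 160 ng/ml IFN-γ to treated and vehicle PVA wells, normalize each to its cytokine-free counterpart, and look for a benefit confined to treated cells. Add EPCR+CD34− gating because interferon induces Sca-1. Rescue may be partial or absent.
8. Assay interferon-response genes in both media. If they fall only in PVA, measure free drug or target engagement, because albumin could be binding your compound.

Cytokine compensation remains unproven, and TBK1 may turn out to be dispensable in both media. State the medium with your conclusion, and transplant cells before making claims about function.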